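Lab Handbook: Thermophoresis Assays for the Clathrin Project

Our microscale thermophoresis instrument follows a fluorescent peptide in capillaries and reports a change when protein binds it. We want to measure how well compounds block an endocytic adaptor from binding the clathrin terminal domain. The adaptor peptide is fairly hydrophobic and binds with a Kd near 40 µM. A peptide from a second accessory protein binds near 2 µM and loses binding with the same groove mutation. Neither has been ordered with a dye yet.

The usual choice is to label the adaptor peptide. However, the dye may make it insoluble, and half binding would take about 40 µM protein, making inhibitors look weaker. Thermophoresis shares these problems with polarization because both depend on the fraction of tracer bound.

1. Label the tighter accessory peptide, keeping its established boundaries. A tracer only needs to report on the same site.

2. Order the adaptor peptide unlabeled, because it will be your displacement control.

3. Spin the tracer and check recovery, then titrate protein to measure Kd. Its tolerance of the dye is still untested.

4. Set protein to Kd plus half the tracer concentration. This binds half the tracer and leaves room for displacement.

5. Titrate adaptor peptide toward twenty times its expected inhibition constant, about 800 µM if solubility permits. A sigmoidal return toward the free-tracer signal validates the substitute.

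6. Fit the full competitive equilibrium, since IC50 overstates the inhibition constant.

7. Confirm hits against the adaptor by pull-down, because displacement only tested the other partner.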